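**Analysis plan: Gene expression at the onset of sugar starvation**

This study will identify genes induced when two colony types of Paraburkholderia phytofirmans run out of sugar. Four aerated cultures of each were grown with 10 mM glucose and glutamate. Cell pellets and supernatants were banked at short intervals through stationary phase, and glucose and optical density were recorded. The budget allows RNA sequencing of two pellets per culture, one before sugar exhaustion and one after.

**Selection variable.** Pellets will be chosen from the combined concentration of glucose, gluconate and 2-ketogluconate. Related bacteria can leave most of their glucose carbon in the medium as gluconate and feed on it for many hours afterward. Selecting on glucose alone could therefore label a switch to gluconate as starvation. This rule applies whether or not a glucose dehydrogenase is annotated.

**Measurements.** We will quantify all three compounds in uninoculated medium and banked supernatants by internally standardized proton NMR. Sugar carbon consumed, in mmol/L, will equal six times the decrease in their summed millimolar concentration.

**Decision rule.** The first pellet will come from the period when the sum is clearly falling but remains substantial. The second will come from the earliest time at which the sum is indistinguishable from zero. We will also measure glutamate before describing any sample as carbon starved.

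**Contingencies.** The delay after glucose depletion is poorly characterized and may differ between colony types, so no fixed offset will be used. If both acids remain negligible throughout growth, glucose alone will determine selection.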